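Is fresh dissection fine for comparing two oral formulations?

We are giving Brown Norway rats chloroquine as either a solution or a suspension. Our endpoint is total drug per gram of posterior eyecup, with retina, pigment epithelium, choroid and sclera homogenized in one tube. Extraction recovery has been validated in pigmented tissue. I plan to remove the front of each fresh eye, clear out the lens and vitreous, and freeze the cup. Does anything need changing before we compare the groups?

Your plan is fine as written.

Fresh dissection causes trouble when someone needs a separate retinal concentration for a melanin binder such as chloroquine. Fragments of drug-laden pigment epithelium cling to the retina, and their contents get credited to the wrong layer. With a hundredfold concentration difference, one part contaminant in a hundred roughly doubles the retinal figure. For that job, 90 minutes in 10% neutral buffered formalin helps the retina come away cleanly.

You are putting all the posterior layers into one tube. Pigment that sticks to the retina ends up exactly where it would have gone anyway, so neither total drug nor total mass changes. Formalin would only add an opportunity for leaching and another recovery check. Indeed, a fresh, unseparated cup is the reference against which fixed eyes are judged.

Cut around the limbus, remove the iris and ciliary body completely, and clear the vitreous consistently. Then blot, weigh, freeze and use your validated extraction. Compare formulations with the animal as the unit, and label the result as posterior eyecup concentration.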